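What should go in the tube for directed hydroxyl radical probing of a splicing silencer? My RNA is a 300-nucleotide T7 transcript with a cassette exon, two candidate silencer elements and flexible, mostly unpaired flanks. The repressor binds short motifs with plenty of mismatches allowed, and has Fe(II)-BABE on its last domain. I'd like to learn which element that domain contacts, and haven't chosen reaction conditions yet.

Best answer: Short motifs with mismatches allowed turn up all over any long sequence. If neither folding nor other molecules hide those near-matches, a probe can visit them all, and their sheer number makes up for their weakness.

For you, that means the flanks may collect repressor and get cut, making it hard to tell either candidate element from its surroundings.

People tend to avoid extracts because they mop up radicals. Yet dilute nuclear extract, with about ten conjugate molecules per RNA, can yield the more readable gel, probably because other RNA-binding proteins claim the near-matches. The recipe hasn't been widely tested, so run an extract-free set beside it.

Heat the RNA briefly to 95°C and snap cool it. Use it at 0.1 µM in 20 mM HEPES-KOH at pH 7.4, 100 mM KCl and 2.5 mM MgCl₂. Include 9% splicing-competent nuclear extract, 1 mM ATP and 20 mM creatine phosphate, plus 0.9 or 1.2 µM conjugate. Give it 30–45 minutes at 30°C, chill, and add fresh ascorbic acid to 5 mM and peroxide to 0.025% for 10 minutes on ice. After primer extension, divide normalised bands by those from mock-conjugated cysteine-free protein treated identically, and settle on the mixture with the largest repeatable ratios.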